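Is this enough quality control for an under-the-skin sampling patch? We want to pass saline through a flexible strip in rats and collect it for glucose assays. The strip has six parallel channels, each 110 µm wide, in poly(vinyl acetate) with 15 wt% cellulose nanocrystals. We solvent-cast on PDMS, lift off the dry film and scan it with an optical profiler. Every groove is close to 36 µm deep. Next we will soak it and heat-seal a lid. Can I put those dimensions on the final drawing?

Your scans were taken on dry, open grooves, before the steps that change them most. This composite softens in water, and film lifted straight off the mold keeps only a quarter to a half of its depth once soaked and sealed. You would probably end up with 9–18 µm, and swelling won't reliably help.

The remedy is a hot press while the ridges still support the grooves. Cast your dimethylformamide dispersion and give it a week under vacuum at 60 °C. Without peeling it, sandwich film and mold between PTFE sheets and press for an hour at 90 °C. Do the same to the lid on its flat slab. There is no established pressure, so use the gentlest that gets test pieces through sealing intact. Your scans will look a bit shallower, which is acceptable. Don't substitute stamping a flat film, as that transfers almost none of the ridge height.

Let everything cool before demolding. If the film is brittle, ease it off with water droplets and redry it for 30 minutes under vacuum at 60 °C. Leave both layers overnight in deionized water at 20 °C, line them up, and bond for 15 minutes at 50 °C.

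Redraw the mold with channels about 50 µm wide, too. Wet material is so compliant that roofs as broad as yours can adhere to the floor in an animal, pressed or not. The narrower width has limited in vivo support and depends on depth, lid thickness and wet stiffness, so verify it in your patch.

For the drawing, cut a sealed strip and measure its height h and width w. Each channel needs roughly ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length and Q is flow. Finally, blow air through every patch underwater, and keep those that bubble at the outlets and nowhere else.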